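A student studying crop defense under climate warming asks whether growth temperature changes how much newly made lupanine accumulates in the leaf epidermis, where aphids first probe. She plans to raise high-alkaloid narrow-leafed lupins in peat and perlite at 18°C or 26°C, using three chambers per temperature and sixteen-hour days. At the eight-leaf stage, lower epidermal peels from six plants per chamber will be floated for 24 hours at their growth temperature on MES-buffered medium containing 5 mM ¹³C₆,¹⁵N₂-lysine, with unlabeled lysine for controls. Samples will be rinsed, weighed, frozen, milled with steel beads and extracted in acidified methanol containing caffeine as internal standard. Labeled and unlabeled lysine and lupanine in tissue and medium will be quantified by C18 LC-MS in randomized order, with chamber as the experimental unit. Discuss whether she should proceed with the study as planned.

Once peeled, an epidermal cell loses its contact with the mesophyll, its supply of sugar and any alkaloid arriving from elsewhere in the plant. It then spends a day beside torn neighbors, floating on buffer. The measurement is useful only if its lupanine accumulation still resembles that of attached epidermis.

One concern is that the peel might only store alkaloids. Lupanine synthesis begins with lysine decarboxylation in plastids, which might suggest a need for green mesophyll. However, epidermal cells also have plastids, and in narrow-leafed lupin the epidermis is probably itself an important site of synthesis. A complete failure to label should therefore not be assumed. Unequal lysine uptake is largely addressed by measuring precursor enrichment, and the mass shift separates new lupanine from the existing store. Labeling at the growth temperature combines acclimation with immediate kinetic effects, but plants in a warmer climate experience both.

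The long isolation is harder to dismiss. Epidermis photosynthesizes weakly, and the stated medium supplies no sugar, yet the cells need energy to maintain enzymes and retain alkaloid in their vacuoles. As a rough estimate, respiration could run one and a half to two times faster at 26°C, so the warmer peels may exhaust their reserves sooner. Escaping lupanine also enters a large, mildly acidic bath, where dilution and protonation discourage its return. Analyzing the medium recovers that material, but cannot reveal whether an intact leaf would have retained it, or how much would have been imported. Lower accumulation at 26°C could thus reflect faster deterioration, consistently across all three chambers.

She should proceed with one change: feed the labeled lysine to intact leaves, for example through a petiole wick on the plant, and peel only at harvest, immediately before freezing. The planned lysine measurements can then account for differences in delivery. It is uncertain how badly isolated peels would behave, but the risk of a temperature-dependent artifact is credible enough to justify reversing these steps.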